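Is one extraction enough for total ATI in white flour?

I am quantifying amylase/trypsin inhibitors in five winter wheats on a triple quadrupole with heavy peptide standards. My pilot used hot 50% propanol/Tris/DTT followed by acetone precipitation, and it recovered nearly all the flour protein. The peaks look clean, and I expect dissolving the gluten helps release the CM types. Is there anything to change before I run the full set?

Best answer: Your peaks come only from protein that dissolved, survived cleanup and was digested. Heavy peptides compensate for ion suppression but miss those earlier losses. Your protein assay can miss them too, as ATIs contribute just a few percent.

Expect a higher total from plain ammonium bicarbonate. The propanol route tends to shortchange 0.19, 0.53 and WASI, while CM2, CM16 and CM17 come out about the same.

Shake 50 mg flour in 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, for 30 minutes at room temperature. Collect the supernatant, repeat, and vacuum-dry both together. Take the material up in 1:1 Tris (pH 8.5) and 1-propanol, add standards, reduce, alkylate, dry and digest with trypsin overnight. Verify peptide assignments manually, especially for the nearly identical 0.19 and 0.53. For each ATI, mg/g equals whole-extract nanomoles × kDa ÷ mg flour.

Not every lab finds this advantage, so first prepare two of your wheats both ways in replicate and compare individual ATIs. Assaying the acetone supernatant and re-extracting the residue will help locate any losses.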